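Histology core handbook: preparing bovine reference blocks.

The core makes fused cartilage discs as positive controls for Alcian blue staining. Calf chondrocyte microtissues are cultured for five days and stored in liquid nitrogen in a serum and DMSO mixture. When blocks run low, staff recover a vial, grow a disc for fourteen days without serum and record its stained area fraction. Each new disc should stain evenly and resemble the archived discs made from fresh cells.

1. Thaw at 37 °C and prewarm every wash. Never empty the vial directly into serum-free medium. The abrupt protein loss is thought to kill surface cells, leaving persistent, weakly stained boundaries inside the disc.
2. Wash the 1 mL of contents in 10 mL of DMSO-free medium with 90% serum. This matters most, together with the next step, because it separates cryoprotectant removal from protein removal.
3. Soak in 50% serum, then 10% serum, for five minutes apiece, so that protein falls gradually.
4. Wash and resuspend in serum-free chondrogenic medium. Fuse at 2% oxygen, because 20% is another cause of pale boundaries.
5. Image a sample by confocal live/dead staining beside an ethanol-killed control. A good overall percentage can hide a dead outer layer. If you find one, thaw another vial, since further culture is unlikely to erase the seams.
6. Qualify each new bank against directly diluted and unfrozen microtissues of matching donor, age and oxygen, comparing boundaries and stained area on day fourteen. The procedure rests on little evidence and needs confirming in calf tissue.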